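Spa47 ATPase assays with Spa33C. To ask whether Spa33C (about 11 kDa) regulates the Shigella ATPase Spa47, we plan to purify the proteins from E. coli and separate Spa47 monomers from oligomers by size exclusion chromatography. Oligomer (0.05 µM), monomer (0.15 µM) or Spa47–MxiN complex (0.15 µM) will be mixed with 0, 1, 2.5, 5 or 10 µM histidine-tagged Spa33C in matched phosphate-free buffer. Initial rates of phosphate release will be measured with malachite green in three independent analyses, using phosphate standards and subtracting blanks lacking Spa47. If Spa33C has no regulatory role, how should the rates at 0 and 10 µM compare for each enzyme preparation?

At 10 µM, an 11 kDa protein amounts to about 0.11 mg/mL and occupies roughly 0.01% of the solution volume. Appreciable crowding requires tens of milligrams per millilitre, so it is far too weak here. The molar excess over Spa47 is large, about 70- to 200-fold, but weak non-specific contacts depend on absolute concentration. With millimolar affinities, only about 1% of the enzyme would be occupied.

The tube wall is a more credible route. Spa47 is present at only a few micrograms per millilitre or somewhat more, and added protein could act as a carrier, reducing adsorption and raising the apparent rate. This would matter if a sizeable fraction of enzyme were otherwise lost during the assay. Short initial-rate measurements in low-binding plastic should keep the effect modest, and an inert protein at 0.11 mg/mL would identify it if a rise appeared.

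The Spa33C stock could also bring phosphate or a trace of E. coli ATPase, and protein can affect malachite green colour. Blanks lacking Spa47, made at each Spa33C concentration and followed over the same times, remove contaminating activity and spontaneous ATP hydrolysis. A constant colour offset does not alter a slope, and this little protein is unlikely to change the phosphate response much. Matched buffer covers salt and imidazole, while 10 µM histidine tag cannot deplete the millimolar magnesium normally used.

If Spa33C has no regulatory role, the corrected rates at 0 and 10 µM should be the same within experimental error for each preparation, giving a ratio near one and no trend across the intermediate concentrations. The oligomer, monomer and Spa47–MxiN complex may have quite different baseline rates, so each should be compared with its own zero-Spa33C value.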